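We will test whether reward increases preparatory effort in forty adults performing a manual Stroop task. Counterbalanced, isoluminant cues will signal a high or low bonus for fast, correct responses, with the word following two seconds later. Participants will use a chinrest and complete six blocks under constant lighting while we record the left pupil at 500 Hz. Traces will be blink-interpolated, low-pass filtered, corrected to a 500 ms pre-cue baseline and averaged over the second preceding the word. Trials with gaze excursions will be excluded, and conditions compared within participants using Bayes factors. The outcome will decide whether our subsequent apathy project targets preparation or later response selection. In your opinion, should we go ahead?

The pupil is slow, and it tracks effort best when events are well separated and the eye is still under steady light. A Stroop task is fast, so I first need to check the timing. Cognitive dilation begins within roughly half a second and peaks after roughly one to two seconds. Whether our window captures the effort therefore depends on when that effort begins. If it starts at the cue, the average should register it. But why would anyone strain for two seconds when the word arrives at a predictable moment? Participants can learn the interval and get ready shortly before it ends.

In that case, much of the averaged second would precede the rise, and the lagging pupil would have gained little size by the time the window closed. Drift since the pre-cue baseline and the response to the cue would add noise. A Bayes factor could then favour no difference in size despite a real difference in preparation, sending the apathy project towards the wrong stage. Two traces that have only begun to diverge should differ more clearly in slope than in average height. I can also follow them briefly past word onset, since the cognitive response to the word has yet to emerge.

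The lighting, counterbalancing and gaze controls are adequate, so I would change only the analysis. I would make the primary measure the dilation slope from about −700 to +300 ms around the word, keeping mean size as secondary. Those limits are approximate, so I would check that the effect's direction survives modest shifts in them.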